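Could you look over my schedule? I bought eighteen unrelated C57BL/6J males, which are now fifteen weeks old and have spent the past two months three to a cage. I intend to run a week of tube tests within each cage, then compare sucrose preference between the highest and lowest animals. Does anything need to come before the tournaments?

Only the usual handling and tube training need to come first. Staged territorial encounters matter when males live alone and know each other solely from the tube, where winners tend to keep swapping. Yours have had two months in shared cages to sort out their relationships, so go ahead. Run two round robins a day, reversing the order in the second, and rank by wins. Reports of stability are mixed across labs, so verify that each trio beats chance and keeps its order for four round robins before you offer sucrose.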